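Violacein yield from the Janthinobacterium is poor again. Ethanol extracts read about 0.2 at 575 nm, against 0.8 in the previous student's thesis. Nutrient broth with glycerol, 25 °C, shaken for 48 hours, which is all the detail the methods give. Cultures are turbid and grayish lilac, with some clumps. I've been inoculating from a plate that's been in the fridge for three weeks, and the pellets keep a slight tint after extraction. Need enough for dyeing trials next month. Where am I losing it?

You are most likely losing it in the culture. Grayish lilac means weak production, and a faint pellet tint is unlikely to explain a fourfold gap. I would check these in order:

- The old plate may be giving you stressed cells or pale variants. Restreak from frozen stock, or from the darkest colony available, and use a fresh, deep purple colony.
- The culture may be too warm or harvested early. Try 20 to 22 °C and 72 to 96 hours, with 1% glycerol.
- Aeration may differ from the thesis. Start with 50 mL in a 250 mL flask at 150 rpm, and collect the clumps and wall ring, which are often rich in pigment.
- Extraction may leave some behind. Break up the clumps and repeat until the pellet is nearly white. Also check the student's culture and ethanol volumes and path length, since these alone could explain the different readings.

Re-extract a pellet today. If that adds little, compare old and fresh inocula at 20 and 25 °C, sampling on days two, three and four with fixed extraction volumes.

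Should broth stay pale, grow lawns on glycerol nutrient agar for four or five days and scrape them into ethanol. Start stockpiling extract now, cold and dark, and freeze a glycerol stock of your best producer.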